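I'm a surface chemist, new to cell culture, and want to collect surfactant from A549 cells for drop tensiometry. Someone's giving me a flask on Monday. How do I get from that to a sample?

You'll need to expand the cells, grow a batch for about a week, and pellet what they secrete into serum-free medium, which takes about two weeks in all. A549s make little surfactant and are deficient in SP-B and SP-C, so don't expect near-zero tensions. If you need functional surfactant, use poractant alfa or animal lung lavage.

Before Monday, arrange a biosafety cabinet, a 37 °C incubator with 5% CO2, and someone to teach you sterile technique. Grow the cells in low-glucose DMEM with 10% fetal bovine serum, using 12 to 15 mL per T75 flask and changing it three times weekly. At 80% coverage, detach them with trypsin and split 1:5. Freeze some, seed about six T175 flasks with 500,000 cells each, and harvest around day seven. Cultures left for weeks secrete less per cell, and dying cells can contaminate your sample with membrane lipids. The best day for total yield is uncertain, so try day ten too if you run short.

Serum is itself surface active, so rinse three times with warm buffered saline, then collect for 24 hours in 15 mL of serum-free medium per flask, with 100 µM ATP to stimulate secretion. Spin at 300 g for ten minutes to remove cells, then spin the supernatant at 40,000 g or more for an hour at 4 °C.

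The pellet may be invisible, so mark its expected position. Pool it in 50 µL of buffered saline with 2 mM calcium chloride and assay phospholipid, aiming for about 1 mg/mL. Process a cell-free flask identically as your tensiometry blank.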